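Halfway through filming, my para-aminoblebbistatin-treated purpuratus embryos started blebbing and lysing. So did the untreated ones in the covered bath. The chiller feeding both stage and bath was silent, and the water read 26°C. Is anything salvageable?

Probably not the embryos. Purpuratus needs about 12 to 15°C, and 26°C is enough to kill them. Since the covered, untreated ones also lysed, the chiller failure explains it. Even normal-looking survivors are too heat-stressed to use.

- The early footage may be usable if a temperature log shows when cooling stopped. Otherwise, treat it as pilot data, because heat alters division before damage is visible.
- Any siblings kept in a separate cold incubator are fine to use if they are developing normally.
- Undiluted sperm stored at 4°C usually lasts several days, so you may only need fresh eggs.

If adults share that chiller, move them to cool, aerated seawater now. Then check the plug, breaker or GFCI, fuse and coolant level. Before repeating with the same drug dose, confirm that a dish on the stage holds temperature for an hour with the lamp on, and leave an alarm thermometer in the bath. If the chiller is dead, keep dishes in a 14°C incubator or an ice-adjusted water bath and take them out briefly for time points.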